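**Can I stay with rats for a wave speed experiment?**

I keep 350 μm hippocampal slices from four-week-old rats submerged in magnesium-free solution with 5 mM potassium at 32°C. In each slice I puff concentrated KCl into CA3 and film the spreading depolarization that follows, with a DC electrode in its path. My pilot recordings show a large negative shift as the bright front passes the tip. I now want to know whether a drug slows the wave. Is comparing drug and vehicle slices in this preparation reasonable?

**Best answer**

Yes, go ahead. Submerged rat slices are a poor choice when you need spreading depolarization (SD) to arise by itself in that solution. They mostly produce seizure-like events, even when the animals are young and solution flows over both faces. Someone waiting for spontaneous waves would need mouse slices with two-sided flow, or a true interface chamber for their rat tissue.

You start each wave with a KCl puff, however. Focal potassium is a standard way to evoke SD in submerged rat slices, so the low spontaneous rate does not limit your yield. A travelling front that coincides with a large negative DC shift is just what you should see.

Run the usual comparison. Randomly assign slices from each rat to drug or vehicle, and keep the puff, temperature, flow and time in solution constant. Calculate speed as the distance the front travels divided by the time taken, measuring beyond the area the puff reaches directly. Analyse the movies blind, report any failed triggers, and account for slices that share an animal.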